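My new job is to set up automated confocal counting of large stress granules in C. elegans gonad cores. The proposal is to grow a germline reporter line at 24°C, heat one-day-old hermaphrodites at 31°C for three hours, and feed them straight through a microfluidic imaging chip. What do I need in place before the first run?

I need worms raised at 20°C from hatching. Growth at 24°C nearly eliminates large core granules after this shock, even though oocytes can respond, so the chip would have little to count.

If our reporter is visible at 20°C, I'll simply switch. If switching means building a strain, I'll first rear siblings at both temperatures, heat about 30 stage-matched adults each, and score CGH-1 staining blind beside unheated controls. Should both groups, unexpectedly, mostly form large granules, I'll keep 24°C. If only the cooler group does, I'll build the strain and use 20°C.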